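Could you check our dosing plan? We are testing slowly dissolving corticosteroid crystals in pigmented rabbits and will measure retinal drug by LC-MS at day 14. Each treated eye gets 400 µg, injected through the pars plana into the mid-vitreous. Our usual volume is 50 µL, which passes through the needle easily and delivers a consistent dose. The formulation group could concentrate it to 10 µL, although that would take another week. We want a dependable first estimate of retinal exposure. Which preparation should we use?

Use your usual 50 µL preparation, which is 8 mg/mL of drug.

Concentrating a fixed dose deserves priority when slowly dissolving particles are placed under the conjunctiva. A large bleb there can deliver several times less drug to the retina, possibly because it spreads the particles among more conjunctival blood vessels and lymphatics. Your crystals go into the vitreous. They are already inside the eye, so the conjunctiva cannot intercept the drug on its way to the retina, and that concern gives you no reason to reformulate.

Resuspend the crystals immediately before loading each syringe, and assay a few mock injections to confirm that 400 µg leaves the needle. Inject slowly, avoid the lens, record any reflux and check intraocular pressure afterward.

At day 14, remove the vitreous carefully before collecting the retina, because a few adhering crystals could greatly inflate the apparent tissue level. Separate the retina from the choroid and pigment epithelium, use matrix-matched standards, and report the concentrations along with the dose and volume.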